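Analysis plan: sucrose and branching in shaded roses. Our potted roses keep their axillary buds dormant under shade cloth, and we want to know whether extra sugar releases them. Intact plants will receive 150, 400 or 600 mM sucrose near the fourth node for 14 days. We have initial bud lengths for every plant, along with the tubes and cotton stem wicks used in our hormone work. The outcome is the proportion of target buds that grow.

Only 150 mM will go by wick. From 300 mM upward, sugar can crystallize on cotton even when it is protected from drying, so underdosing could masquerade as no response. We will keep both higher doses and deliver them through the rachis, the central stalk of the node's leaf. We will remove all but the two basal leaflets, immediately immerse the freshly cut tip in solution, keep it submerged, and recut 0.5 cm after a week. Because wounding differs, each route will be analyzed separately against its own osmotically matched mannitol controls.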